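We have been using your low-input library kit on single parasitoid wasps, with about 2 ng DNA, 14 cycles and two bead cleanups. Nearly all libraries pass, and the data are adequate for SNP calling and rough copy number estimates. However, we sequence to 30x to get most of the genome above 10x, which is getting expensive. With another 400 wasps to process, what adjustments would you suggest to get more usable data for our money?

I'd first try fewer PCR cycles, since 14 is probably more than 2 ng needs, and amplification adds coverage bias in AT-rich genomes.

1. Check your existing data. Low coverage in AT-rich regions implicates PCR, high duplication suggests too few starting molecules, and overlapping mates mean short inserts. Also check how many reads belong to the host or symbionts.
2. Compare 9, 11 and 14 cycles using 2 ng aliquots of one pooled extract. Choose the fewest that give enough library, comparing the fraction of the genome above 10x at equal read counts.
3. If duplication is high, get more DNA into the prep. Grind the whole wasp, digest overnight, use low-bind tubes and load the entire eluate. Fewer cycles cannot restore missing molecules.
4. If mates overlap, reduce fragmentation to give inserts around 350 to 450 bases. Keep both cleanups unless a trial shows that adapter dimers stay low with one.
5. Sequence pools shallowly, rebalance them, and top up only the samples that need it.

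Pilot the winning conditions on about a dozen wasps before committing all 400, and compare copy number only among libraries made the same way. If you mainly need population allele frequencies or structure, 4 to 6x with genotype likelihoods in ANGSD would save the most, at the cost of confident individual genotypes.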